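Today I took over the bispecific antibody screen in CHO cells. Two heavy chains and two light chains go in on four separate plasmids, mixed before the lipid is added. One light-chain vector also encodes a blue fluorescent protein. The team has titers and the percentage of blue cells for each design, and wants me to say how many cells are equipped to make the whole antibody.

Blue only vouches for one chain. Even with thousands of copies delivered per cell, as few as a third of expressing cells might show all four plasmids, and I should not expect extra DNA to fix that. I am borrowing that rough figure from another cell type, so I must measure it in CHO. I will put a different reporter on each vector, compensate with single transfections, and place each cutoff using a mix that omits that vector. Only live single cells clearing all four cutoffs go into my count.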